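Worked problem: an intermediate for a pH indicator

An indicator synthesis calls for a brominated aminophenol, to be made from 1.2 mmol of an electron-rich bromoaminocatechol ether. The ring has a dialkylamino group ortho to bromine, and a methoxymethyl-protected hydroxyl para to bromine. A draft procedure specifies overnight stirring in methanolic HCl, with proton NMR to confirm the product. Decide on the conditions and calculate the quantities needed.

The draft needs a different acid. HCl leaves this substrate partly debrominated and partly chlorinated, and the chloro impurity's aromatic splitting looks like that of the target. HBr delivers the bromophenol with a purity near 95% or above.

A concentration of 0.1 M requires 12 mL of methanol. Four equivalents of acetyl bromide, the HBr source, come to 4.8 mmol, or 0.59 g. Add it dropwise to the substrate solution at −60 °C to control the heat. Keep the mixture cold for half an hour, stir for 12 hours at room temperature and concentrate under vacuum to obtain the hydrobromide salt.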